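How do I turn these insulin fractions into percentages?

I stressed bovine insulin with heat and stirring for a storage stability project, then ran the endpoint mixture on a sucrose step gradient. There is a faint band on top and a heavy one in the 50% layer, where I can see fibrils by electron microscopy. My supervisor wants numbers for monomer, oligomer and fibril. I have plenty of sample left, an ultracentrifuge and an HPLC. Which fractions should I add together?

You need one more separation before adding anything up. Your heavy band could contain dense oligomers along with the fibrils, and images will not tell you how much of each. Those oligomers can stay in solution during a spin in ordinary buffer, so take the fibrils out that way first.

1. Mix the sample back into suspension without sonicating. Set some aside for total protein and a comparison gradient.
2. Spin a measured volume in its incubation buffer, with no sucrose, at 100,000g for 30 minutes.
3. Draw off the supernatant and measure it against the unspun sample by HPLC. Fully dissolve the aggregates before injection, or your total will read low. Call the supernatant-to-total concentration ratio s.
4. Without delay, layer the supernatant over 10–50% sucrose steps and run for 4 hours at 113,000g. Give unspun sample, fresh monomeric insulin and preformed fibrils their own tubes.
5. Quantify every fraction by SDS-PAGE, including the very bottom, and adjust for volumes. Your monomer control sets the monomer zone, usually 10% sucrose or less. Call that zone's share of the protein recovered from the supernatant gradient m. All the rest is oligomer, even at 50%.
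6. Report fibril % = 100 × (1 − s), monomer % = 100 × s × m, and oligomer % = 100 × s × (1 − m).
7. Check how much of the load you recovered, because those numbers always total 100.
8. Negatively stain the bottom fractions from the spun and unspun samples. If short fibrils survived pelleting, spin longer and confirm that your fibril control clears. Look at the pellet too, and call it pelletable material unless it is plainly fibrillar.

The evidence for this overlap rests largely on one γ-synuclein variant, so your insulin may have few dense oligomers, and the controls are how you validate the spin for it. Also, small or easily dissociated species, including native insulin dimers, may be counted as monomer.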